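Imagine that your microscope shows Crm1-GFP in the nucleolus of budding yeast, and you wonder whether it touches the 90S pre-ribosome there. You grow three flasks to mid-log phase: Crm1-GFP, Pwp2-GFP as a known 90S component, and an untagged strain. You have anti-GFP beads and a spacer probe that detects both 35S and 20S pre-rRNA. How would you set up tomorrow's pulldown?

Crm1 can lose every pre-ribosome in a buffer where Pwp2 performs perfectly well. That buffer is the familiar Tris, acetate, magnesium and Triton, so a good Pwp2 lane cannot validate an empty Crm1 lane. Bind and wash all three samples in phosphate/NaCl containing EDTA, fluoride, vanadate and 0.2% NP-40. Take that recipe whole, and don't bother adding Ran. Expect Crm1 to recover 35S, 27S and 20S. Look at 20S first, because without that known cargo, missing 35S tells you nothing. The evidence is thin, so try both buffers on a divided extract.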